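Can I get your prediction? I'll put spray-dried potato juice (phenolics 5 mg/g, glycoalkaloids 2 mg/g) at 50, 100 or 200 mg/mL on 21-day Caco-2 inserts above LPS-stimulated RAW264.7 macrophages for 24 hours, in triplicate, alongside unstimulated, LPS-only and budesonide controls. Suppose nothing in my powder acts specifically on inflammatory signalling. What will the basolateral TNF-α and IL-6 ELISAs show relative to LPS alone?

This model relies on an intact Caco-2 layer controlling what reaches the macrophages, and on those macrophages staying healthy enough to secrete cytokines. Potato glycoalkaloids, mainly chaconine and solanine, bind membrane cholesterol and make cells leak, so I'd want to work out the dose first.

At 2 mg/g, you're applying 100, 200 and 400 µg/mL, or roughly 115, 230 and 460 µM. Membrane damage typically starts in the region of ten to a few tens of micromolar. Serum and incomplete solubility may soften that, but probably not enough over 24 hours. You're also adding 5–20% solids, rich in potassium salts and sugars, which will make the medium markedly hypertonic.

So I'd expect the barrier to fail. Even diluted roughly fourfold into the lower chamber, the glycoalkaloids could reach about 30–115 µM, enough to injure the macrophages. Early leakage might briefly stimulate them, but dying cells stop making cytokines.

My prediction is that both TNF-α and IL-6 will fall below LPS alone, probably steeply at the higher doses and perhaps below budesonide. IL-6 may fall further because it is made later. That would look anti-inflammatory while reflecting toxicity, and your controls wouldn't distinguish the two. Measure TEER and the viability of each cell layer, add an osmolality-matched control, and titrate down to around 0.5–5 mg/mL, interpreting cytokines only where both layers stay healthy.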